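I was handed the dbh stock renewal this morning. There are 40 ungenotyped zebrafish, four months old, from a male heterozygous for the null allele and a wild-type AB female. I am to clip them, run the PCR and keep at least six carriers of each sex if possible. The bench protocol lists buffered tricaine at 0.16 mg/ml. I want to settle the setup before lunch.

The gene name makes me pause, because adult dbh homozygotes often die after the routine tricaine dose. Whenever an ungenotyped tank could hold any, as after a carrier incross, the whole tank should get 0.08 mg/ml from the start.

Could this tank hold any? A homozygote needs a null allele from each parent, and the mother was wild-type AB. These fish can only be heterozygous or wild type, and no problem has been reported for either. Halving the dose would just slow induction, so I will follow the bench protocol.

I will make 200 ml at 0.16 mg/ml from 8 ml of buffered 4 mg/ml stock and 192 ml of system water. Each fish gets clipped once it tips over and stops responding to a soft pinch, with its gills still working evenly. It then goes into a numbered tank of fresh water, where I will watch it recover.

Half should be carriers, so I expect about 20. That ought to give me six of each sex unless the tank is badly skewed.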